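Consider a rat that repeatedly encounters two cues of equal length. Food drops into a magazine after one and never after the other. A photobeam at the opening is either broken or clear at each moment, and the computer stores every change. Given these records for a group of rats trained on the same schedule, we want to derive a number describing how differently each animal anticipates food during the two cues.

Give each rat its own weighting of entries, time and reversed latency (cue duration minus latency). Expectation produces revisiting, waiting or hurrying in proportions that vary between rats, so time alone can miss it.

After standardizing each measure across that rat's pooled cues and sessions, write zⱼ ≈ aⱼd, where d is a trial's approach strength. With unit-length weights, the least-squares solution is the first principal component: d = a₁z₁ + a₂z₂ + a₃z₃.

Orient d toward approach and compare cues. Because shared variation can also reflect drift, report all three raw measures beside it.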